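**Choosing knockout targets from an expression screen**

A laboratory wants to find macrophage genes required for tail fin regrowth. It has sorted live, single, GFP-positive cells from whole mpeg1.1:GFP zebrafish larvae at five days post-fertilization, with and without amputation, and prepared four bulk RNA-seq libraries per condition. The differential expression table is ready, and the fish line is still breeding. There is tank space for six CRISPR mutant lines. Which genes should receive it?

Before ranking genes, establish which cells supplied them. Even at this age, metaphocytes, dendritic-like cells, NK-like cells and neutrophils transcribe *mpeg1.1*. Their GFP is real, so they pass autofluorescence gates and look pure on reanalysis.

Measured expression is (1 − f)M + fC, where M and C are expression in macrophages and other cells, and f is the other cells' share of RNA. If amputation changes f, a gene can top the table without being regulated in any cell. Choose targets from a sort with independent evidence of identity:

1. Cross in a second macrophage reporter, such as red *mfap4*, and ideally a neutrophil reporter in a third color. This remedy is reasoned and needs validation in your fish. Avoid *irg1/acod1*, which can miss about half of responding macrophages.
2. Dissociate on ice with cold trypsin. Include 1 µM actinomycin D in the digestion and washes to limit transcription caused by handling.
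3. Prepare nontransgenic, single-color and fluorescence-minus-one controls for each reporter.
4. Select live, non-autofluorescent singlets, reject labeled neutrophils, and collect cells carrying both macrophage colors.
5. Compare pilot double-positive, GFP-only and total GFP fractions by qPCR. Test for metaphocytes (*cldnh*, *epcam*, *prox1a*), dendritic-like cells (*flt3*, *spock3*, *hepacam2*), NK-like cells (*eomesa*, *gata3*), neutrophils (*mpx*, *lyz*) and an unidentified population (*rbp4*, *sparc*, *col1a2*). All should decline in double-positives. Watch dendritic-like cells closely, since they may share the second reporter.
6. Count remaining contaminants by in situ hybridization or single-cell sequencing, examine GFP-only cells for lost macrophage subsets, and fix the gates across replicates.
7. Recheck the markers in the new libraries. Several from one population rising together suggest contamination.

Give the tanks to genes whose response persists in verified macrophages. If no second reporter validates, rank genes using single-cell macrophage counts summed per biological replicate. The existing table describes only mpeg1.1-positive cells.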